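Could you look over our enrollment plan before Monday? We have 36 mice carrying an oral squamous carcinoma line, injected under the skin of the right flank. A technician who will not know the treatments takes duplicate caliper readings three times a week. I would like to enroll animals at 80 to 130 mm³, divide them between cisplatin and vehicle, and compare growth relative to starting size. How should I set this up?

Randomize within blocks of similar caliper volume as the mice reach your window. Your readings are suitable for this because of where you injected the cells.

A window near 100 mm³ causes trouble when oral tumors grow in the cheek. There the calipers also grip the surrounding muscle, so an almost tumor-free mouse can qualify, and baselines need imaging. Your tumors sit under loose flank skin, where the jaws can close around the nodule itself.

1. Confirm that each mouse has a distinct nodule, and measure its length and perpendicular width without squeezing.
2. Calculate length × width²/2, using the shorter dimension as width, and average the duplicates.
3. Rank each day's eligible mice by volume, and randomly assign one of each neighboring pair to cisplatin.
4. Keep the technician blinded, and continue the same schedule until the planned or humane endpoint.
5. Compare the growth curves, reporting fold-change alongside absolute volumes.

Expect ordinary measurement scatter, which your duplicates will help you gauge. You can start on Monday without adding scans.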